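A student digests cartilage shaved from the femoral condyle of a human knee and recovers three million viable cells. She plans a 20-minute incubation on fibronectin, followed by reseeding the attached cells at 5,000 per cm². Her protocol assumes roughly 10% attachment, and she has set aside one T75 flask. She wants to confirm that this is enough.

**When would assuming 10% leave her short?**

It can with fresh human nasal septal digests, where about half the cells may attach without demonstrating progenitor enrichment, although laboratories' findings vary.

**Does that concern apply to her sample?**

No. Femoral condyle cartilage is articular, the very tissue that the 10% figure describes. She has no reason to substitute a septal rate.

**What should she prepare?**

Three million × 0.10 gives 300,000 cells. Dividing by 5,000 gives 60 cm², so her single T75 fits. She should proceed, confirming the yield with her routine count before reseeding.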